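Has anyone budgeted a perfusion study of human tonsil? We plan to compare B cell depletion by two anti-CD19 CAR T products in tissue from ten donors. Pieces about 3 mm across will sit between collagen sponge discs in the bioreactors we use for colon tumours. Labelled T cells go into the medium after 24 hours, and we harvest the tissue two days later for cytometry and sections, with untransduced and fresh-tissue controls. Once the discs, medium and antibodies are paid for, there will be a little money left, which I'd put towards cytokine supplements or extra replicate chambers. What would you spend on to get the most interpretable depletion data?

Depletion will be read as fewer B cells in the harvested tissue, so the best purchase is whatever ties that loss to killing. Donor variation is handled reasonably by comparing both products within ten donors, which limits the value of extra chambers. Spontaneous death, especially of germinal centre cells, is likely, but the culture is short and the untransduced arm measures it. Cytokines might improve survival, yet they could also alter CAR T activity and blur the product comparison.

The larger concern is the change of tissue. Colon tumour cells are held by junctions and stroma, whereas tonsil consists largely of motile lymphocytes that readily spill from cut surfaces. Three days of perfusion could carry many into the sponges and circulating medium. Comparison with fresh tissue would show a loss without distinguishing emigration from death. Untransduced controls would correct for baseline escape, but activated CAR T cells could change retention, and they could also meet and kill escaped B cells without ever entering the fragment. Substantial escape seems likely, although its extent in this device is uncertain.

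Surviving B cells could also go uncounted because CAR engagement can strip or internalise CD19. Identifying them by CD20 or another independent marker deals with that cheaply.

Escape is harder, because the controls could look satisfactory while it happened. If a product killed B cells in the medium or drove them out of the fragment, its tissue count could fall below the untransduced arm and pass for killing within tonsil. More replicates would repeat that error, and counting escaped cells would not put them back. Could a different mount keep them in?

A soft gel might, though it could also shut out the T cells. What actually happens has been observed experimentally and could not be predicted from pore size. Lymphoid tissue in 0.5% agarose retains more cells and survives better than between collagen sponges, yet circulating CAR T cells still enter sparsely and deplete B cells within two days. Cytokine supplements make no clear difference.

I would therefore cancel the discs, skip the cytokines and buy low melting agarose. Embed four 3 mm pieces in 300 µL of 0.5% agarose at 40 °C, let it set, and perfuse as usual. Add the labelled cells at 24 hours with the tissue still embedded, and judge depletion against the same donor's untransduced chambers.

The evidence is thin and tonsil survives less well than lymph node, so check retention and viability on the first donor, and confirm entry in your sections. Whatever money remains can then go on replicate chambers.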